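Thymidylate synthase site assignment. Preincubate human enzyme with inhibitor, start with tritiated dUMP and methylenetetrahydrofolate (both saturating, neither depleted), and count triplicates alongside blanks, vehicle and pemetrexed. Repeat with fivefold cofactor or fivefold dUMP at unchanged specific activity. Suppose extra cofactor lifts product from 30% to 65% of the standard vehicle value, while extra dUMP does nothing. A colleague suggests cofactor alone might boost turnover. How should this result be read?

Your colleague's suggestion matters because you are normalising to vehicle at the standard concentrations, so any general increase in turnover would look like rescue. To explain the result, though, extra cofactor would have to raise the rate about 2.2-fold on its own. With Michaelis–Menten behaviour, a fivefold increase does that only if the starting concentration is about half the Km. Yours is saturating and is not depleted. Starting at ten times Km, for example, you would gain about 8%, taking 30% to roughly 32%, far short of 65%.

Competition fits the numbers well. At saturation, 30% activity corresponds to a ratio of inhibited to active enzyme of about 2.3. Fivefold more of a competing ligand lowers that to about 0.47, predicting roughly 68% activity, very close to what you see.

You might also wonder whether saturating dUMP hides competition at the nucleotide site. It would not, because an inhibitor achieving 70% inhibition by competing with dUMP would still lose ground when dUMP rose fivefold. Preincubation could obscure that if the inhibitor dissociated very slowly, but the near-complete agreement with the predicted cofactor rescue argues against this. Keeping specific activity constant also means that isotope dilution is not masking a response.

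I would read this as inhibition competitive with methylenetetrahydrofolate and not with dUMP, most likely through binding at the folate site. Pemetrexed should show the same qualitative pattern. A vehicle reaction with fivefold cofactor, if not already in your repeat, would answer your colleague directly, and I expect it to stay near 100%. The kinetics do not establish the exact binding pose, but they support your site assignment.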